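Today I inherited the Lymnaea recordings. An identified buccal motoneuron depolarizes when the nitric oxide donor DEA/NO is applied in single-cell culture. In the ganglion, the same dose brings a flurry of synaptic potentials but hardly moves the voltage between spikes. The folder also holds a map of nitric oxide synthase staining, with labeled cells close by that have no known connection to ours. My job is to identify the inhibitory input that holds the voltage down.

Those stained neighbors matter even without a connection, because nitric oxide diffuses across membranes. They may keep my cell's response saturated, leaving the donor nothing to add. Nor does the synaptic flurry establish net inhibition, since excitatory and inhibitory events can rise together.

Before hunting for an interneuron, I will soak ganglia for one to two hours in 1 mM L-NAME with 100 µM 7-nitroindazole, alongside vehicle controls. Then both sets get the original DEA/NO dose, which needs no synthase. I will read the voltage between spikes at 30 seconds and 3 minutes and subtract the starting value.

If the depolarization comes back in treated ganglia relative to controls, their own supply was probably occluding it. I would also expect treatment, or a scavenger, to lower the resting voltage. I want those checks because the idea rests on very few recordings.

Cadmium is no shortcut, as it can abolish the sustained response even in a lone cell. If recovery fails, I will return to inhibitory inputs, while also questioning the block, drug access and culturing effects.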